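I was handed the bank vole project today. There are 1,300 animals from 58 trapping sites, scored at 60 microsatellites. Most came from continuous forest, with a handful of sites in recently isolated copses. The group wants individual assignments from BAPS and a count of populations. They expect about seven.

A maximum K of 20 is tempting, but it also makes the starting partition coarse. Slightly diverged copse voles could stay buried in every replicate. I'll first cluster whole sites, using identical data and model, and note the best log marginal likelihood. That partition is available to the individual search too, so scoring lower means the search fell short. Then I'll cluster individuals at maxima of 100, 300, 500 and beyond, until they equal or exceed that score and stop gaining. If possible, I'll also start from the site partition.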